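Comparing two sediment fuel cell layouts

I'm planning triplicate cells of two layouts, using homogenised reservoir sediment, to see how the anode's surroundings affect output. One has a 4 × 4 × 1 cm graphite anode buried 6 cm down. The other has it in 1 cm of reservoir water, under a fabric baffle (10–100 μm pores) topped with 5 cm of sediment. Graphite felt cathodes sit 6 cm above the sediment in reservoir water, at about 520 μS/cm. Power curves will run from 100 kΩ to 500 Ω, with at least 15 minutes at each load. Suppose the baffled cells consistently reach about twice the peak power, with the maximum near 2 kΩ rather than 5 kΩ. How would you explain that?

The shift in optimum load is the clue, because power peaks roughly where the load matches internal resistance. Since peak power is about V²/4R, falling from 5 to 2 kΩ would give 2.5 times the power at the same open-circuit voltage, close to your doubling.

Could the dilute water explain that? It probably contributes several hundred ohms, but both layouts have the same cathodes and roughly 12 cm between electrodes, so little of the 3 kΩ difference should arise there.

The likeliest explanation is better transport at the anode. Packed sediment masks the surface and slows diffusion, whereas the water pocket lets dissolved fuel reach the whole biofilm and protons escape, while the overlying sediment keeps oxygen out.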